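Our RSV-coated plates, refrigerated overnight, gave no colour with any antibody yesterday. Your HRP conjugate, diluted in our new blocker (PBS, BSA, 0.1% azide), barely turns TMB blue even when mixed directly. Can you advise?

The azide in your new blocker is almost certainly the cause. It inhibits HRP, and 0.1% is plenty to do so. The weak reaction on direct mixing places the fault in the conjugate or substrate, and overnight refrigeration is normal for coated plates.

1. Confirm it with a quick tube test. Dilute the stock conjugate to its working concentration in plain, azide-free PBS and separately in the new blocker. Add 10 µL of each to 100 µL of TMB. Strong blue within a minute or two from the PBS dilution alone identifies the blocker.

2. Discard the conjugate already diluted in azide. The original stock should be fine provided no blocker got into it.

3. Remake the blocker without azide. PBS with 1% BSA is a good starting point, with 0.05% Tween 20 for the antibody diluent if your protocol normally includes it. Make it fresh or freeze aliquots. If you need a preservative, ProClin 300 at about 0.05% is compatible with HRP.

4. Check the wash buffer and PBS concentrate for azide too. Small amounts in primary antibodies are usually fine because they are washed away before the conjugate goes on.

5. Run a strip or two with a known positive antibody and a blank before committing samples. Spare plates already blocked with azide should be usable after four or five thorough washes, but replace any that have had stop solution.

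If both tubes stay pale, test the TMB with another working HRP conjugate. No colour there means you need fresh substrate, with both components mixed if it is a two-part product. Good colour means the original conjugate stock has lost activity and needs replacing, so send us the lot number, storage history and test result.

If the PBS tube turns blue but the azide-free strip stays blank, check that the conjugate recognises your primary antibody's species and isotype, then try freshly coated wells.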